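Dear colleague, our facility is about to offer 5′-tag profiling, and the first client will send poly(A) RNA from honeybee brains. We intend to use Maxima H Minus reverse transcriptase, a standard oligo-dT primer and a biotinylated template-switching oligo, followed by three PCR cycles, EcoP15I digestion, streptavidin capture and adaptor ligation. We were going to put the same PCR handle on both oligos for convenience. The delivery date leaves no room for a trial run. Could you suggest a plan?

I would make two changes before you order: put 5′ biotin-TEG on both oligos, and give the switching oligo a separate handle.

In libraries of this type made with PrimeScript II, an unmodified oligo-dT primer gives byproducts containing its own sequence, even though only the switching oligo is labelled for capture. Bench experience is that biotin-TEG on the primer suppresses them. Whether that carries over to Maxima is not established, but with no trial run it is the precaution to take.

Ask for biotin-TEG by name, and use the same modified oligo-dT primer for cDNA synthesis and for your three PCR cycles. In that PCR, pair it with a biotin-TEG primer matching the switching oligo, at 0.3 µM apiece.

The separate handle matters because fragments from either end of the cDNA can now be captured. After digestion, capture and ligation, select the 5′ ends by amplifying for twelve cycles from that handle and the ligated adaptor. Finally, gel-purify the product whose length equals the tag plus both adaptors, and sequence from the ligated side.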